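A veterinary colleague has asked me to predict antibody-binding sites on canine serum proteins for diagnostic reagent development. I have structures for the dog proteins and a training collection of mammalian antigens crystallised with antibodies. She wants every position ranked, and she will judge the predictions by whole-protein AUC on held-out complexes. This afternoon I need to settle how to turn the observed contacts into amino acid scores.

Epitopes differ in composition much more from protein cores than from other surfaces. Her metric rewards that larger contrast, so I need my scores to retain it. I'll divide each amino acid's frequency in epitopes by its frequency among all remaining residues, buried ones too, take logarithms, and sum over broad spatial neighbourhoods with distance-decaying weights. Comparing surface with surface feels fairer, but it sacrifices signal that a separate exposure feature won't entirely return. If she later wants only exposed positions ranked, I'll test both backgrounds on those positions, since either might win.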